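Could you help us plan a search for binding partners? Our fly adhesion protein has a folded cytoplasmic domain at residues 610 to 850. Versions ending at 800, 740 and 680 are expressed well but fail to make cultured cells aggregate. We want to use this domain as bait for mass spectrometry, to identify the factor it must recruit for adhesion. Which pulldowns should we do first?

The standard plan would compare intact and shortened baits, but it assumes that adhesion needs this domain, which your series has not established. Every mutant carries a fractured fold that might itself block adhesion, perhaps by trapping the protein inside the cell. Eliminating the fold could restore aggregation.

First, end the protein at several positions near 610, preserving the membrane anchor. Next, quantify aggregation against full-length and untransfected controls. If it returns, your bait is unnecessary for basic adhesion here. If it stays absent despite normal surface expression, the pulldowns are better justified.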